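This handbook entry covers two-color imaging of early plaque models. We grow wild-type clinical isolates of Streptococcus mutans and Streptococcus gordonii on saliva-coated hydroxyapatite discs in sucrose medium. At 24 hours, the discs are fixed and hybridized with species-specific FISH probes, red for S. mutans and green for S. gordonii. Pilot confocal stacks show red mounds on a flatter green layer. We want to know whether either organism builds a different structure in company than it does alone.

Keep one probe color per species and compare single and mixed biofilms directly.

Color assignment needs more care when cells carry fluorescent protein constructs as they grow. An mCherry construct may cause aggregation in one isolate and leave another untouched, even when growth and biomass look normal. Such work calls for making each isolate in both colors and imaging them separately before selecting a pair. Our cells, however, are wild type and receive their colors after fixation. The probes cannot have influenced how the mounds grew, so there are no reporter strains to build or screen.

1. Inoculate discs with each species alone and with a 1:1 mixture. Keep the total inoculum constant, so that extra starting cells cannot explain a difference.

2. Repeat the set in at least three independent experiments, because fields on one disc do not capture variation between cultures.

3. Fix, permeabilize and hybridize all discs identically. Wash gently, since processing can shrink or detach biofilm.

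4. Apply both probes to the single-species discs too, along with a spectrally separate DNA stain. These routine FISH controls reveal cross-hybridization, bleed-through and cells that the probes missed.

5. Collect stacks at five or more preset positions per disc. Choosing positions beforehand prevents a bias toward striking mounds.

6. Measure each species' height and volume per area, and its overlap with the partner. Inspect side views, because a projection makes stacked layers look intermingled.

7. Compare each species in the mixture with the same species alone, treating experiments as the replicates. Remember that each starts with half as many cells in the mixture.

Report a reproducible difference as an effect of mixed culture under these conditions. The red mounds can be read as structures that S. mutans formed during growth.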